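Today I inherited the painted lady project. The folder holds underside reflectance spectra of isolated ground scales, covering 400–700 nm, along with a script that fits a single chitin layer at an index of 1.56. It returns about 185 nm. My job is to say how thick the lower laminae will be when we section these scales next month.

I shouldn't pass along 185 nm as it stands. Observed peaks and troughs usually land 40–80 nm longer than section-based theory puts them, so the script probably reads 20–25 nm high. I'll forecast 160–165 nm.

Could imaging artifacts explain such a gap? No, tilt contributes around 1 nm, and removing the coating thickness goes the wrong way.

Support from other labs is uneven, so I need a local calibration. I'll section scales with a spread of fitted thicknesses, estimate one thickness offset, and keep some specimens aside to test it.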